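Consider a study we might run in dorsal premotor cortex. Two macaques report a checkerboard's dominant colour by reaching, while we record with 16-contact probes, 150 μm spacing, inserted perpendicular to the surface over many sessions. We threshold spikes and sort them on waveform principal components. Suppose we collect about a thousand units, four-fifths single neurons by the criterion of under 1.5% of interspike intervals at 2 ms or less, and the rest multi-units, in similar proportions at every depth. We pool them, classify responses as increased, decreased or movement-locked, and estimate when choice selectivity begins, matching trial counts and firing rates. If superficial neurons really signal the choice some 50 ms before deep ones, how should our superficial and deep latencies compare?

We should find that choice selectivity begins earlier in our superficial units than in our deep ones, by roughly 50 ms, give or take sampling error.

Our perpendicular probes span 2.25 mm, covering most of the cortical thickness, so contact position is a reasonable guide to depth. We record superficial and deep units in the same sessions, and matching trial counts and firing rates keeps either group from reaching significance sooner merely because it supplies more spikes. With about a thousand units, we should have ample precision for a difference of this size.

We might wonder whether pooling in multi-units distorts the comparison. A blend of neurons can take on the onset of its earliest member, dilute selectivity when preferences oppose, or blur an increased and a decreased response into an ambiguous class. To create or erase a 50 ms gap, though, those effects would have to be large and fall mainly at one depth. Our multi-units make up only a fifth of the sample, in similar proportions throughout, so any modest shift should be largely shared by both groups. Each also draws its spikes from neurons within roughly 100 μm of the contact, far too close to mix superficial and deep populations except at their boundary.

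We can therefore pool the units as planned and expect the superficial selectivity curve to rise first, with the deep curve following about 50 ms later.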